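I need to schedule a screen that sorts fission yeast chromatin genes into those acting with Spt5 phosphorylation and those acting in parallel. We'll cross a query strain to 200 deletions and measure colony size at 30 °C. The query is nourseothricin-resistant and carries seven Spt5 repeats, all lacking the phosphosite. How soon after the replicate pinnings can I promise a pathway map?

Every cross will inherit a structural change along with the mutation I mean to study. Such a passenger can be invisible alone yet make a pair of defects much worse. Repeating the measurement won't expose it, because it travels into every replicate.

My passenger is the reduction from eighteen repeats to seven. Some very sick doubles could land in the parallel category although the genes work with Spt5 phosphorylation. Shortening produces that false separation for Prf1 phospho-binding in reporter silencing, but nobody can tell me how often it will affect a growth screen.

The schedule must allow for the short array being an additional mutation, however healthy its control looks and however well the phosphosite singles agree between lengths. I'll order a fully substituted eighteen-repeat array now and put it at the endogenous locus. Pinning can yield a candidate list meanwhile. Then I'll reserve another round of crosses to test each candidate in all eight combinations of length, site and deletion, with biological replicates. The date I promise for the map will fall after the native-length doubles have been scored.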